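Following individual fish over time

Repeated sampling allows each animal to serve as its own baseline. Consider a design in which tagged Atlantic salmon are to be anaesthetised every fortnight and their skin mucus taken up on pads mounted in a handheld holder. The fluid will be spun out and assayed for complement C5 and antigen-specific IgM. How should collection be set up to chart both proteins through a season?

Every reading comes from fluid that has passed through a pad, which can lower one protein's signal while sparing another's. In salmon mucus, medical wipes lower C5, gauze lowers specific IgM, and cotton lowers both. Baseline samples share the loss and cannot expose it.

First split scraped mucus, and spin matched portions with each candidate material and with none. For each protein, calculate recovery as 100 × concentration with material / concentration without. Try wipes for IgM and gauze for C5, also comparing their C5 readings on opposite flanks. Fit a single material only if it recovers both proteins well and consistently.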